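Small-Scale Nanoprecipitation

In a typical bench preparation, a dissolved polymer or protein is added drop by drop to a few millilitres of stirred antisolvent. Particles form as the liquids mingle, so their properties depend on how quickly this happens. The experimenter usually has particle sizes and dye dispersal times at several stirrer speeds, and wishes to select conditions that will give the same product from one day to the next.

Speed alone does not define those conditions. Doubling it can shorten mixing some three- to fivefold, but releasing the drops a few centimetres above the liquid can shorten it five- to eightfold. A falling drop is thought to penetrate into the circulating bulk. Where circulation is feeble, the fall may bring no benefit, and the two variables must therefore be examined jointly.

At least three clamped heights, measured from the surface, are crossed with three speeds. The vessel is backlit in a flat-sided water bath and charged with acidified methyl red and thymol blue. One drop of equivalent base is filmed at 240 frames per second, with four or more replicates. Mixing time is the time for the standard deviation of normalised green intensity, in a fixed region, to complete 95% of its approach to the average of the final ten frames. Only differences exceeding replicate scatter support a ranking.

The final choice rests on size, polydispersity and yield. The ratios above have a narrow basis and require remeasurement for other vessels, solvents, greater heights, sustained feeds or jets.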